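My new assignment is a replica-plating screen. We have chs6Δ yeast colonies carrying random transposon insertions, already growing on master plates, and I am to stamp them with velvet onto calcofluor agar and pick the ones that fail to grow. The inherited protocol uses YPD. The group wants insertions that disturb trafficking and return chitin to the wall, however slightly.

The word "slightly" makes that YPD a problem. Weak suppressors can grow through 50 µg/mL, and 100 µg/mL can stop trafficking mutants with unchanged chitin. I will stamp onto synthetic complete agar with 50 µg/mL instead, buffered with 70 mM potassium phosphate, pH 7.0, to prevent precipitation, alongside dye-free replicas. Cells reportedly make more chitin there. The evidence is narrow, so I will first check that my replicas distinguish weakly restored chs6Δ apl6Δ from chs6Δ while sparing unrestored chs6Δ apl1Δ. My picks will still need chitin measurements.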